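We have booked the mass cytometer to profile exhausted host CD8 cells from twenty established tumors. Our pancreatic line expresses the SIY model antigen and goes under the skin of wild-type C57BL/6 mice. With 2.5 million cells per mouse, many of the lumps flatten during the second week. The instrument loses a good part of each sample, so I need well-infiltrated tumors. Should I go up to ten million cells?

Keep your inoculum, because early CD8 cells can reject a larger one too. Instead, give each mouse 200 µg of a depleting anti-CD8, such as clone 2.43, intraperitoneally on implantation day only. Twenty mice require 4 mg plus excess.

This can bring every tumor through without costing you your readout. CD8 cells rebound by about three weeks, enter the tumor in large numbers and acquire exhaustion markers, probably because SIY is still being supplied.

Verify depletion in blood after a few days with a noncompeting antibody, then follow recovery weekly. Schedule the instrument for about day 21, postponing within humane limits if recovery lags. Include PD-1, TIGIT, LAG-3, CD39 and an SIY multimer, and test peptide-induced interferon gamma.

Run a small isotype-controlled pilot first, as the evidence is narrow and the recovered repertoire may differ.

Should you move on to immunotherapy, add identically treated undepleted mice and a CD103 channel. Even a short block at implantation can prevent radiation plus anti-CTLA4 from curing tumors, although beginning both after three weeks of recovery is untested.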